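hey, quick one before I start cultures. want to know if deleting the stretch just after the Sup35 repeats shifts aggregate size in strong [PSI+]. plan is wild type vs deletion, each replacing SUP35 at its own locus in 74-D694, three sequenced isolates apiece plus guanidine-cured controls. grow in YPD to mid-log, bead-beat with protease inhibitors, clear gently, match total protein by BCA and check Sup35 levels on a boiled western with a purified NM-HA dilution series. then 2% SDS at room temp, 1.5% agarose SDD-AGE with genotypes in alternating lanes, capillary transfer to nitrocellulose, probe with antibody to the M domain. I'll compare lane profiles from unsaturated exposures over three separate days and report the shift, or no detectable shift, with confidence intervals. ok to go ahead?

An SDD-AGE profile reflects the Sup35 that survives extraction, enters the gel, transfers and binds antibody, so the comparison depends on both proteins making that journey similarly. Detection is the first concern, because a deletion could remove the epitope. The stretch immediately after the repeats lies at the end of the N domain, however, while the antibody recognizes M, which both proteins retain. The boiled western and dilution series would also expose a large difference in signal, and uniformly weaker binding would alter intensity without moving an unsaturated profile.

Large aggregates could be lost during clearing, but a gentle spin limits this, and room temperature SDS releases the resistant polymers from larger assemblies without melting them. The measured quantity is therefore SDS-resistant polymer size, which is the usual meaning of aggregate size in this assay. Proteolysis could separate M from the amyloid core, but inhibitors are present and the western would show substantial clipping. Capillary transfer suits large polymers, and alternating lanes keep uneven migration or transfer from tracking genotype.

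The deletion might also destabilize the prion or change the conformation it propagates. Loss would appear as monomer resembling the cured controls, and divergence among isolates would be visible across the three of each genotype. A consistent conformational change would be a real consequence of the deletion, so it would affect the explanation of a shift without invalidating the observation. Expression from the native locus avoids plasmid copy variation, and Sup35 abundance is being checked.

Finally, shorter subunits make a slightly lighter polymer even at the same subunit count. Removing roughly twenty residues from 685 changes mass by about three percent, which is small beside the breadth of these smears and unlikely to produce a convincing shift.

The cultures can go ahead as planned. The risk of a misleading size difference appears low, and confidence is fairly high that the design will support reporting either a shift or no detectable shift.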